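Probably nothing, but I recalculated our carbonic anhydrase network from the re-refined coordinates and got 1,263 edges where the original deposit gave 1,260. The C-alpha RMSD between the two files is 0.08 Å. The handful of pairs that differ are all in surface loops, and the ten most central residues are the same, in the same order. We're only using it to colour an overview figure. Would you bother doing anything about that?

No, I wouldn't bother. Three extra edges in 1,260 is a net change of about 0.2%, which is what you'd expect from re-refinement. With a hard distance cutoff, a few pairs always sit right at the boundary, and tiny shifts tip them in or out, especially in flexible surface loops. Your ten most central residues keep their order, so the figure tells the same story either way.

Use whichever coordinates appear in the rest of the paper, calculate the colours from that same file, and give the coordinate source, edge cutoff and centrality measure in the legend. If the figure is already made from the original deposit, it can stay as it is.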